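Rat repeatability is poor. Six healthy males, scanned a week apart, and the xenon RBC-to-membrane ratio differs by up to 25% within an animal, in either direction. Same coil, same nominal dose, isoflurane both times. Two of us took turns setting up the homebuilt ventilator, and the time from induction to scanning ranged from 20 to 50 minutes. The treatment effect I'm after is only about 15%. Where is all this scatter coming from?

My best bet is inconsistent lung inflation, with anesthesia timing adding to it. In order of likelihood:

1. Ventilator setup differs between operators. Greater inflation lowers the ratio, and identical settings need not deliver identical volumes. Share a checklist, leak-test, and calibrate both breathing gas and xenon volumes by water displacement. Fix tidal volume (8 to 10 mL/kg), PEEP (about 3 cmH2O) and oxygen fraction, and record breath-hold pressure.

2. The rats drift between 20 and 50 minutes as lung collapse, cooling and isoflurane alter capillary blood volume. Scan at a fixed 35 minutes, hold 37°C and constant isoflurane, and recruit to 25 cmH2O two minutes beforehand.

3. The measurement itself is noisy. Keep flip angle, TR and excitation frequency fixed, since all affect the ratio, and average three acquisitions.

First, plot your existing differences against operator, delay and SNR, though six rats will only give hints. Then scan two or three rats three times back to back, again 30 minutes later, and again after the other operator resets the ventilator. Immediate scatter implicates acquisition or dose delivery, drift implicates physiology, and a step implicates setup.

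Aim for within-animal variation below 8%. If it stays near 10%, a 15% effect is still detectable with about 15 rats per group, comparing changes from baseline.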